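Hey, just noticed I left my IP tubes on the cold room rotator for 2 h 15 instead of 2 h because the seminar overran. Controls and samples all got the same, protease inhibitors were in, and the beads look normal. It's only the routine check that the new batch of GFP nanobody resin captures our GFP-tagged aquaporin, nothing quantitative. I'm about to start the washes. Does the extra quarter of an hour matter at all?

No, the extra 15 minutes doesn't matter, so go ahead with your washes. GFP nanobody binding is essentially complete within an hour or so, and a little longer in the cold with protease inhibitors won't change a capture check, especially as every tube had the same time.

If you haven't discarded the supernatant yet, keep some to run beside an equivalent amount of input, since depletion is the easiest way to see how well the new resin works. Keep detergent in the washes, and elute as you normally do for this protein, bearing in mind that aquaporins can aggregate when boiled and the nanobody may hold on to GFP if heating is very gentle. Just note 2 h 15 in your book. There's no need to repeat anything.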